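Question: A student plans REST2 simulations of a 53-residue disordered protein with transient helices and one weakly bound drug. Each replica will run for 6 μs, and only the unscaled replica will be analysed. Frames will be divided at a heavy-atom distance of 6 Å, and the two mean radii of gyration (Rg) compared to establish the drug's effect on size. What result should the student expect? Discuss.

Model answer: Distortion by the scaled interactions is the obvious concern, but it is avoided by analysing only the unscaled replica.

More important is that the control observations are defined by an outcome, namely failure to bind. When an outcome is linked to the quantity under study, a finite sample of its failures need not resemble an untreated sample. Here the drug probably captures compact conformations, leaving extended ones in a less well sampled unbound set. The student may therefore find a smaller bound Rg and wrongly announce compaction. Full equilibrium in a large box should make noninteracting frames match the drug-free protein, but apparent convergence doesn't guarantee that.

For a protein like this, the unbound mean can be about 1 Å too high, sufficient to create the entire difference, although the size and sign of the error vary with the system.

The student needs a separate apo simulation, containing no drug but sharing the force field, box, ladder and approximate length. The quantity to report is ΔRg = Rg(bound) − Rg(apo), with blocking errors added in quadrature, alongside any unbound–apo mismatch. ΔRg may well be zero within error, yet compact helical states can still become more populated. To detect this, the student should calculate Sα, a smooth count of helical six-residue windows, and compare F = −RT ln P(Rg, Sα) between the apo and bound ensembles.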